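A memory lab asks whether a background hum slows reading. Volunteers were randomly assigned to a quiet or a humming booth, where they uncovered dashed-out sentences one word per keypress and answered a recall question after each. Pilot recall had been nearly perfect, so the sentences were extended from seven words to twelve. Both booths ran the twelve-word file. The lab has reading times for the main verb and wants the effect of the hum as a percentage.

Write a group's mean log reading time as baseline + b × hum + c × length. The last term matters when groups receive different sentence lengths, because lengthening can cut times on unchanged words by about a quarter, even with recall tested.

Subtracting the groups leaves b + c × (length difference). Both booths showed twelve words, so the length difference is zero and only b remains.

The ordinary comparison therefore works. Code quiet as −0.5 and hum as +0.5, fit log(RT) ~ hum + (1 | participant) + (1 + hum | item), and report 100 × (exp(b) − 1).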